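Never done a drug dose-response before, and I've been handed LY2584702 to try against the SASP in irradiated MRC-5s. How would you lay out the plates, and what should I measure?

Plan for a small effect, perhaps 20% or none. In RAS-senescent fibroblasts, LY2584702 suppresses phospho-S6 but lowers IL1A and IL1B only slightly, though irradiated cells may differ. I'd run a seven-dose curve, measuring secreted IL-6, cell number and phospho-S6, so you can distinguish SASP suppression from toxicity.

1. Seed 96-well plates at about 5,000 cells per well after 10 to 20 Gy irradiation. Fill the outer wells with PBS to limit evaporation.
2. Assign the ten inner columns to 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM drug, vehicle, 20 nM rapamycin as a positive control, and unirradiated cells, seeded later to avoid overgrowth. Use at least triplicates, with 0.1% DMSO throughout.
3. Dose from day 1 to day 10, refreshing every two days. To test reversal of an established SASP, start around day 10 instead.
4. Wash, add low-serum medium containing drug, and collect after 24 hours. Spin and freeze aliquots at −80°C.
5. Fix the cells, count DAPI-stained nuclei, and express IL-6 ELISA results per cell. Test dilutions first, as senescent medium often exceeds the standard curve. Add IL-8 if affordable.
6. In parallel six-well plates, blot phospho-S6 Ser240/244 and total S6, and confirm senescence with EdU and β-gal.

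Repeat with three independent irradiations, varying column positions, and fit a four-parameter curve against log dose for readouts that respond. Three runs can miss a small effect, so report confidence intervals. Choose the lowest dose, if any, that suppresses phospho-S6 and IL-6 without cell loss. If IL-6 falls only well above the dose that suppresses phospho-S6, suspect off-target activity. A flat IL-6 curve is credible if phospho-S6 falls and rapamycin works, but try S6K1/2 knockdown before dismissing S6K, as depletion can lower cytokines much more.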